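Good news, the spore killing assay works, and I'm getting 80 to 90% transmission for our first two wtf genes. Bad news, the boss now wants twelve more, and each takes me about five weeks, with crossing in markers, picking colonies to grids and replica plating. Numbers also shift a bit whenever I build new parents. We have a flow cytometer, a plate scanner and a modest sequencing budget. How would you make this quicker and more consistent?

I'd build one standard pair of parents, integrate every wtf at the same site, and score by flow. Crossing in markers costs time and probably explains your shifting numbers, because it reshuffles the background.

1. Freeze a sequenced, isogenic h+ and h- pair, using a background that doesn't suppress your drivers. In both, check each driver's closest paralogs, especially antidote-only ones, by long reads or Sanger from unique flanks. Even in isogenic crosses, gene conversion can occasionally turn one into a suppressor.
2. Clone all twelve genes in parallel, with native promoters, into a stable integration vector carrying GFP. Put mCherry at the same locus in the tester. Check junctions and copy number, and keep three independent transformants each.
3. Cross in batches at 25°C for three days, always including an empty vector and a known driver.
4. Treat with glusulase and ethanol, germinate in rich medium just long enough to separate live from dead, and count at least 10,000 singlets. Ungerminated spores can mislead, because they inherit parental fluorescent protein and killed ones still register.
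5. Validate against your two known genes, including a colour swap.

After setup, expect roughly three to four weeks per batch, mostly strain building. If flow gating is troublesome, use drug markers, spread about 200 colonies per plate, replica plate directly and count with the scanner.

Spend the sequencing money on parents and plasmids, since pooled crosses risk one wtf's antidote masking another. Retest negatives at their native locus where possible, and as a single copy in a divergent isolate against empty vector, since a suppressor in both parents can hide drive. Confirm the key positives with tetrads.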